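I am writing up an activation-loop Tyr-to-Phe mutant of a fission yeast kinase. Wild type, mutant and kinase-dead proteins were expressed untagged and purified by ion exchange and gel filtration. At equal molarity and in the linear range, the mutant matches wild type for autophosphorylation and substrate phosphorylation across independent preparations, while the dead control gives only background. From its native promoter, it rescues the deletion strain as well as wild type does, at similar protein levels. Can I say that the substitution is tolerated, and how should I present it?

A hurried verdict of "provisional until tested with two tags" would undersell your result. That caution applies when activity is known only from a fusion, whose partner may affect mutant and wild type differently. Your proteins never carried a tag, and the rescue agrees with them.

Go ahead with the usual analysis. For each readout, report (mutant rate − dead rate) / (wild-type rate − dead rate), with the variation between preparations. Show the complementation beside it, and state that phenylalanine is tolerated at this position under the conditions tested.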